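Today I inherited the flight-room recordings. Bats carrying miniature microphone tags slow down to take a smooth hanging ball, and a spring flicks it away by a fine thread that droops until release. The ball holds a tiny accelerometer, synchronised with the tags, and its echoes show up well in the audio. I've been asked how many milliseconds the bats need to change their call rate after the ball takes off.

What would tell a bat that the ball had gone? It would need a changed echo. The thread must first draw tight and twist the ball toward the spring, and a twisting sphere sounds much the same. The accelerometer will already be firing, though. If that stage lasts as long as the reaction, starting there doubles my answer. I can't trust integration to give position either, with gravity leaking in as the ball tilts.

So I need echograms. I'll bandpass around these bats' calls, take the Hilbert envelope, and slice out the stretch after each call. Each slice becomes a decibel column at its call time, one call interval wide. Range is half the echo delay times the speed of sound, about 343 m/s in air.

Where the ball outpaces the bat, I should see a sharp V. Its point is my time zero, and I'll pick it by hand, excluding blurred or gradual turns. Bats are fast, so if the ball never outruns them, I'll use the first abrupt change of slope.

The accelerometer still tells me how strong each flick was. I'll subtract gravity and take the root mean square across 500 ms from the first transient, noting that my result concerns quick getaways.

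For the response, I'll divide the half second on each side of zero into 50 ms bins and find what fraction of call-interval changes are increases. Then I'll pair trials randomly 1,000 times, borrowing one's delay from buzz start to zero for the other's buzz. The earliest bin after zero that rises above this chance level is the latency.

Underwater slack-line rigs can have a lead of roughly 100 ms, but I have no grounds to borrow that for thread in air. I'll measure ours and see whether echo strength and slope stay steady through it, since I'm only inferring that the bats notice nothing. Finally, the V's point comes a little after the ball starts travelling. Rounded turns, or responses at or before zero, will mean reporting latency from the first bend too.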